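EDTA is added to bacteria to help a fluorescent wall-binding protein reach its sites. Yet some species that label well untreated go dark with it, possibly because it strips surface layers or removes necessary metal ions. They are then scored as non-binders. More generally, a helpful treatment can abolish the property under study.

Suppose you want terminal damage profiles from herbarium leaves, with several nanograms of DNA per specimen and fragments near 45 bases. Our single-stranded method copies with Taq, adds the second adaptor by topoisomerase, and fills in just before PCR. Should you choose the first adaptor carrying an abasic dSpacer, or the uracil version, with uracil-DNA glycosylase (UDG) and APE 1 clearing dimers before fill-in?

The second route exposes the whole sample to a treatment added for convenience, and such treatments seldom confine themselves to the intended job. UDG corresponds to EDTA, and the leaves' deaminated cytosines to the binding sites. Since these bases are uracils, the leaves could seem less damaged than they are.

With ancient extracts, digestion can erase the 3′ C-to-T rise even after copying. The 5′ rise inexplicably survives, and yield and mapping give no warning. Suspect the same for herbarium DNA, and choose dSpacer.

1. Order the adaptor HPLC-purified and 5′-phosphorylated, with dSpacer replacing the uracil.
2. Ligate, copy, attach the second adaptor and purify. Omit UDG and APE 1.
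3. Fill in at 72°C for five minutes, then amplify with a uracil-tolerant polymerase.
4. Run a blank and input dilutions, because dSpacer suppresses dimers less well at very low input.
5. Prepare one extract both ways and plot each end separately. A 3′ rise found only without digestion would confirm the loss.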